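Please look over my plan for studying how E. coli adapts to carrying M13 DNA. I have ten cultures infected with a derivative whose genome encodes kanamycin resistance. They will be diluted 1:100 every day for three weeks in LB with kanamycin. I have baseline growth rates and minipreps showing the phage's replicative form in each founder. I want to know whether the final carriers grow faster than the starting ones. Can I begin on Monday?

Yes, begin with the transfers you have described.

Extra precautions are needed when nothing selects for a filamentous phage. Daughters that miss out on its genome then continue dividing, and the infection can fade while the culture looks healthy. Selecting for the host's receptor plasmid does not stop this, which is why such experiments benefit from a small daily addition of uninfected ancestor.

In your cultures, the resistance gene is on the phage genome and the drug is in the medium. A daughter that loses the genome cannot found a lasting lineage, so carriage is already enforced. You have no reason to add susceptible cells.

Transfer 50 µl into 4.95 ml of fresh kanamycin medium each day and archive samples weekly. After three weeks, revive founders and endpoints together, precondition them identically, and compare growth rates in the same run, with one difference per line. Repeat your minipreps as routine endpoint characterization.

Kanamycin does not guarantee continued release of virions, so any later claim about particle production would need a filtrate assay. Your present question concerns carriers, and this design answers it.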